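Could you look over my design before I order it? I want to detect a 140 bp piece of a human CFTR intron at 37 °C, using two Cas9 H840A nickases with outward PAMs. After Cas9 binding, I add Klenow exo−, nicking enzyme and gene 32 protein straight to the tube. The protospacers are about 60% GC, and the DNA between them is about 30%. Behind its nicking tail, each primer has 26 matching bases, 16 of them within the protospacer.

What catches my eye is that only ten bases of each primer reach past the protospacer, and they lie in AT-rich DNA. You never remove Cas9, and it appears to stop Klenow arriving from the other end. Your first copies will therefore lack the GC-rich flap sequence at their far end. Those ten weak bases must recruit them without help, in the presence of a protein that favors single strands. I would expect linear copying at best, however good the 26-base Tm looks.

Keep your tails and flap segments. For each primer, paste only the sequence beyond the protospacer's inner edge into a nearest-neighbor calculator. Add complementary bases at the 3′ end until that fragment comes out above 50 °C. At your GC content, plan on roughly 25, making about 40 target-binding bases in all.

Then map each first copy up to the opposing protospacer and confirm that it covers the other primer's entire extension. Since the 50 °C figure comes from experience, consider ordering a slightly longer pair too. Run both beside a Cas9-free control.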